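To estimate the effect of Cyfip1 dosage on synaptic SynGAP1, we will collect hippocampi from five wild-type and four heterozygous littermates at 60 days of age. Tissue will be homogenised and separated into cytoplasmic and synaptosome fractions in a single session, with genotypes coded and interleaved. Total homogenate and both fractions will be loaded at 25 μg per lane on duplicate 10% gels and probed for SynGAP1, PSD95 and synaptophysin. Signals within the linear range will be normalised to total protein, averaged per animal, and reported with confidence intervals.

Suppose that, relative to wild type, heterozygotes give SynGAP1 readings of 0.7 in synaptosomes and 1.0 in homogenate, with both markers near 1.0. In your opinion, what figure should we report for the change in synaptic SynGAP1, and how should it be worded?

The blot measures SynGAP1 immunoreactivity per unit of protein recovered in each fraction. An unchanged homogenate signal argues against an overall loss, so the question is what else could lower the synaptosomal signal to 0.7.

Poorer synaptosome recovery or greater contamination could do so, but dilution sufficient to explain the result should also bring PSD95 and synaptophysin towards 0.7. Both remain near 1.0, and interleaved processing makes a systematic handling difference unlikely.

Alternatively, SynGAP1 could be equally abundant at intact synapses but escape more readily from heterozygous material during fractionation. This would require an extra, selective loss of about 30% while PSD95 stayed behind. SynGAP1 is strongly associated with the postsynaptic density and ordinarily remains with it through detergent-free fractionation, so such a loss would itself imply altered synaptic anchoring. It is possible, but nothing here favours it over a smaller synaptic pool. With no difference in abundance or association, identically handled samples should read near 1.0. A cytoplasmic increase would support redistribution, although it would not establish when that occurred.

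The figure to report is therefore a reduction of about 30%, with its confidence interval calculated from the animal means. Suitable wording is: "SynGAP1 in hippocampal synaptosomes was approximately 30% lower in Cyfip1 heterozygotes than in wild-type littermates (ratio 0.70, 95% CI [lower, upper]; four heterozygous and five wild-type mice), normalised to total protein. Homogenate SynGAP1 and the synaptic markers PSD95 and synaptophysin were similar between genotypes, consistent with reduced synaptic localisation of SynGAP1."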